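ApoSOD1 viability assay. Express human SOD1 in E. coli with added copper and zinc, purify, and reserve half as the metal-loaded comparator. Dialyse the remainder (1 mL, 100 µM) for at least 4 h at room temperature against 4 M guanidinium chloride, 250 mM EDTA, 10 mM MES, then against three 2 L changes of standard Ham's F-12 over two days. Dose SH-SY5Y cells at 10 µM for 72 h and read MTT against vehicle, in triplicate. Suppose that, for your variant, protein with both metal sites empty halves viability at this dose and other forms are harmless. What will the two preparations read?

The comparison depends on both sites still being empty when the protein reaches the cells. Guanidinium and EDTA should strip most of the metal, provided the pH allows effective chelation, but the next dialysis removes both reagents and lets SOD1 refold in Ham's F-12. The standard formulation contains about 3 µM zinc sulfate.

Is that enough to refill the protein? The bag holds 0.1 µmol of SOD1, while each 2 L change supplies about 6 µmol of zinc, a roughly 60-fold excess per change, or 30-fold if the protein concentration refers to dimers. Zinc crosses the membrane freely, SOD1 binds it far more tightly than the medium's amino acids do, and two days gives ample time for it to accumulate. Copper is much scarcer, but zinc binding alone eliminates the toxic, doubly empty form.

To preserve that form, dialyse against Chelex-treated buffer in metal-free plasticware and confirm metal content by ICP-MS before dosing. Keep zinc low in the exposure medium too, since even 3 µM could fill an appreciable share of a 10 µM dose.

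As written, the stripped preparation will be largely zinc-loaded, and its harmlessness will say nothing about true apoSOD1. Both preparations should read close to 100% of vehicle, with the intended 50% loss of viability absent.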